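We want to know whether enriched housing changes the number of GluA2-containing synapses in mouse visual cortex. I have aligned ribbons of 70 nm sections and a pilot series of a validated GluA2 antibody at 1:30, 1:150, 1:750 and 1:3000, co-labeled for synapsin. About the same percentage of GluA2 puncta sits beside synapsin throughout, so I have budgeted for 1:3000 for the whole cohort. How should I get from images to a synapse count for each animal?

Revisit 1:3000 before staining the cohort. With normalized, size-filtered detection, a validated antibody's synaptic percentage can stay level over a hundredfold dilution while detected synapses fall roughly two- to eightfold. Synaptic and nonsynaptic puncta vanish together, so you could end up comparing animals on a small, unrepresentative subset of their synapses.

Start with the pilot images.

1. Use stacks of at least three consecutive, aligned sections carrying both labels.
2. Convert each channel to foreground probability, p = Φ((intensity − mean)/SD). Use that image's own mean and SD, with Φ the standard normal cumulative distribution.
3. Multiply probabilities over 0.2 × 0.2 µm, and require signal in two consecutive sections to reject specks.
4. Combine GluA2 and synapsin probabilities within a 0.6 µm window, since they lie on opposite sides of the cleft. A colocalizing reference would need 0.2 µm.
5. Threshold, starting at 0.9. Inspect a small region by eye, then fix the cutoff.
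6. Calculate density as detected synapses divided by imaged volume, and synaptic fraction as detected synapses divided by GluA2 puncta.
7. Choose a dilution that preserves density, accepting a loss only for a substantial gain in fraction. This step matters most. If it forces you to consider a cheaper GluA2 antibody, compare candidates mainly by fraction and break ties by density.
8. Check for artifacts. Density far above 1 excitatory synapse per µm³ suggests nonspecific binding, very uneven punctum volumes suggest clumping, and fractions above one indicate split puncta.
9. Stain both housing groups together at the chosen dilution, process them identically, and compare densities with each animal as one replicate.

Evidence for the level fraction is thin, and it may not hold with fixed intensity thresholds or poor antibodies. Repeat your pilot on a second ribbon before trusting small differences. The fraction also reflects real extrasynaptic GluA2 and cannot rule out cross-reactivity.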